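When does normalising make a measurement worse? Cells display protein fragments on carriers called MHC class I. Destroying an abundant protein can increase both its displayed fragment and the carrier total, probably because fragments are scarce. Dividing by that total understates the increase.

In one chlorine assay, phosphorus depletes the lead-containing reagent ions more than the chlorine signal, probably because the products still react. Dividing by the reagent ions overstates chlorine. Each divisor behaves differently from what the correction assumes.

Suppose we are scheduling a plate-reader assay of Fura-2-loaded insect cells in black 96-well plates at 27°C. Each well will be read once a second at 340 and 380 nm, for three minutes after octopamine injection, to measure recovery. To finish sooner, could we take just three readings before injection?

This assay also counts on a divisor following its assumed course. Like the carrier total or reagent ions, the 380 signal may not, because Fura-2's two signals can fade unequally. If that happens in this reader, upward drift will prolong apparent recovery and downward drift will shorten it. Three readings could not reliably reveal either.

Budget about 50 resting readings per well. Fit an exponential of either direction, D(t), to those ratios alone, extrapolate it, and multiply the trace by D(0)/D(t) before measuring recovery. The final readings cannot substitute, since calcium often has not returned to rest. Include buffer-injected wells, which should stay flat after correction.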